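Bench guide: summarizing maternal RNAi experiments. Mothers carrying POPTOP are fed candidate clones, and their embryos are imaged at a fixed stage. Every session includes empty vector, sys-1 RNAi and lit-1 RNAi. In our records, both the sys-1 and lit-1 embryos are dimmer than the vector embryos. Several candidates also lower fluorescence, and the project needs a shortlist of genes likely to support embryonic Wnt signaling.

Reporter direction becomes misleading where losing an activator increases the signal. That can happen in the L4 somatic gonad, where POPTOP may rise with nuclear POP-1 and brighten after LIT-1 loss. These samples are embryos in which lit-1 knockdown dims the reporter, so the ordinary interpretation applies.

1. Look over both pathway controls for each session. Findings are mixed across labs, so your own controls are the check that this reading holds.
2. Compare embryos of equal stage at equal exposure, because delayed development can resemble reduced expression.
3. Subtract background and divide by the background-subtracted vector mean, which puts sessions on a common scale.
4. Choose a cutoff from the spread of vector embryos, so that noise does not fill the shortlist.
5. Repeat the dim hits with fresh mothers, since RNAi strength varies between plates.
6. List reproducible hits as candidate positive regulators, because they move the reporter the same way as the known activators. Proceed to routine validation.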